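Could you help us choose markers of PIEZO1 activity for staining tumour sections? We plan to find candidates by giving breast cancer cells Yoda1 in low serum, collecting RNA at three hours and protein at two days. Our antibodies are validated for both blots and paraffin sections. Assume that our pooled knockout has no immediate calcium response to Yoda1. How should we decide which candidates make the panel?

Antibody performance after fixation is the usual obstacle, but your validation takes care of it. I'd look instead at using a long drug treatment to define what one target does. Showing that the first response needs the target leaves open what else the drug does over the following days.

In your case, a protein could respond to two days of Yoda1 partly without PIEZO1. Selecting on fold change and citing the calcium result would put it on the panel, and you could then read channel activity into tumour staining that has another cause.

Slow Yoda1 effects frequently do require PIEZO1. However, early transcripts such as SERPINE1 can be clearly blunted by knockout while later vimentin and E-cadherin changes are only partly reversed. That evidence is narrow, and other labs see much fuller dependence, so make each candidate qualify in your cells.

Run knockout and scrambled-guide cultures together over several doses, with vehicle at both harvests, at least three separate times. Verify calcium loss at every passage used. For each transcript and protein, express the knockout's log response as a fraction of the control's, with a confidence interval. Favour proteins with a strong control response and a fraction near zero, and don't let a transcript qualify on its protein's behalf. Confirm the shortlist with siRNA before validating it in tissue. Put persistent responders on hold, and label them off-target only if they also respond in validated null clones, because a pool may still contain working channels.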